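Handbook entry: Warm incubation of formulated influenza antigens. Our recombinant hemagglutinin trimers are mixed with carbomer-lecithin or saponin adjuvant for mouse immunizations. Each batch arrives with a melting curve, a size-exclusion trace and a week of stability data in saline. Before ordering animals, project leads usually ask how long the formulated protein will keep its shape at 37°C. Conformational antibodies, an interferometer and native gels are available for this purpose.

Plan for early, complete loss, whatever the batch sheet says. Even thermostable unfixed HIV Env can lose all detectable binding within three days in roughly 20% carbomer-lecithin, whereas saponin leaves about half after a week. That knowledge comes from a few Env trimers, so check hemagglutinin directly.

1. Pilot the actual formulation at 37°C. For carbomer-lecithin, sample at 0, 2, 6, 12, 24, 48 and 72 hours, because a later start may miss the whole decline. Read late samples at the lowest practical dilution and expect background.
2. Use three antibodies: one quaternary-specific, one recognizing monomer and trimer, and one recognizing only open forms. With Env, apex and CD4-binding-site signals disappear together, so do not assume monomer epitopes survive.
3. For the first two, calculate retention as 100 × response at time t / untreated starting response, within the linear range. Never divide one by the other, which hides shared loss. Report open-form responses directly.
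4. Run native gels alongside. The trimer band can smear and vanish while open-form binding stays absent.
5. If decay is too fast, change adjuvant or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Titrate the fixative against your antibody panel, since it can damage epitopes.
6. Remove open forms by antibody affinity and repurify by size exclusion, so that you test the intended trimer.
7. Repeat the time course with fixed and unfixed protein together. Fixation can preserve Env for a week in either adjuvant, and retained binding argues against simple assay interference. Melting temperature cannot replace this step, because a fixed trimer can outlast an unfixed one that melts higher.
8. Report the result as stability in vitro. Rapid decay does not prove that the formulation will fail in mice.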